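Two nicks in a yeast chromosome, one on each side of a run of repeated genes, can make the run grow. One might expect two efficient nicks to work best. Yet pairing an efficient nick with a less efficient one can add more copies, possibly because breaks arriving together frustrate repair.

Polymer chemists meet something similar when tying chains together with a short linker. Adding more raises the softening temperature at first, then lowers it, probably because linkers curl into rings and occupy sites without bridging anything. The mechanisms are unrelated, but in each case the most forceful recipe overshoots.

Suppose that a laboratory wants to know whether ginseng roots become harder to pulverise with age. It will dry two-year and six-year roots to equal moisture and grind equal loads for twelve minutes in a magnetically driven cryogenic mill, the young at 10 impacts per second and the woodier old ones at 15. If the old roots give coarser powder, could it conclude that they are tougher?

The inference seems secure, since the old roots would have resisted even the harsher treatment. But the faster rate, like the second strong nick or the extra linker, may deliver less. One and the same dried root can come out about twice as coarse at 15 as at 10. Perhaps the magnetic field reverses before the impactor completes its travel, although that is untested and the evidence is narrow. The laboratory could therefore credit to age a difference made by its own settings.

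An intermediate rate can give the finest powder, and longer milling does not cancel the penalty for exceeding it. Both ages should be ground at 8, 10, 12 and 15 per second, for four 3-minute cycles, with independently milled repeats. Compare them at matching rates and at each one's best, and explore duration only after those best rates are known.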